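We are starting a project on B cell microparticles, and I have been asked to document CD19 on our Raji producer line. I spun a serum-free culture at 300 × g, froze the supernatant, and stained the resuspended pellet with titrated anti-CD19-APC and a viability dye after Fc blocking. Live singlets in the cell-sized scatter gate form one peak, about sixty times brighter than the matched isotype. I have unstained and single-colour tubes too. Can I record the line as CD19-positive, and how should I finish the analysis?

Yes, ordinary immunophenotyping answers this. An isotype comparison becomes misleading when the stained objects are shed microparticles, which can take up an antibody without carrying its antigen. That work needs particles from antigen-negative cells. You stained the 300 × g pellet and gated live, cell-sized events, so your measurement and your claim both concern intact cells. Bright, uniform staining for an expected lineage marker on viable, Fc-blocked cells can be read in the usual way.

1. Plot fluorescence against time and exclude any stretch where the flow was unstable. Confirm that all tubes were acquired with the same detector settings and that the stained peak is on scale.

2. Use the single-colour tubes to compensate for any spillover between APC and the viability dye.

3. Gate the main cell population by forward and side scatter, select singlets by pulse area against height, and exclude dead cells. Apply the same gates to the stained and isotype tubes.

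4. Overlay the unstained, isotype and CD19 histograms. The unstained tube shows autofluorescence, and an isotype peak close to it suggests that blocking was adequate.

5. Place the positive gate just beyond the upper edge of the control distribution. With peaks this far apart, small changes in its position should hardly affect the answer.

6. Report the percentage of live singlets in that gate and the median fluorescence of the stained and control samples. Record the clone, antibody concentration, viability and passage number alongside the overlay, so that someone can repeat the check on a later thaw.

You can then enter the line as positive for surface CD19 using the files you already have. There is no need to thaw the supernatant or grow additional lines for this purpose. Word the entry as a description of the Raji cells, since those are what you measured.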